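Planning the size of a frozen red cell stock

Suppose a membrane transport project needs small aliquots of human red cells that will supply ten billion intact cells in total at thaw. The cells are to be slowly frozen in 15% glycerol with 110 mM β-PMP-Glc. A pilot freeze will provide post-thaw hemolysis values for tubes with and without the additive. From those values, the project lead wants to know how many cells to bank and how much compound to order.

Most people would prepare the pilot on ice, freeze it promptly and divide the target by the surviving fraction. That handling removes the benefit of β-PMP-Glc. Only about a fifth of the cells stay intact, so the calculation would call for around fifty billion cells and suggest that the compound is a waste of money. A brief warm incubation raises survival to about half and cuts the requirement to around twenty billion, compared with roughly thirty billion for glycerol alone.

1. Prepare replicate 300 µL pilot samples from one counted batch, with and without additive. Glycerol controls vary, so an old control value is a poor baseline.
2. Hold every sample at room temperature for the same timed 5–10 minutes after mixing. This is the step that secures the protection on which the order depends.
3. Stagger preparation to keep that interval equal. A queue of tubes waiting 30 minutes will have lower survival.
4. Nucleate at −5°C, hold for five minutes, cool at 1°C/min to −40°C and move to −80°C. Later, thaw at 37°C. Use this same cycle for the stock so that the pilot represents it.
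5. Calculate the intact fraction as 1 − (percent hemolysis ÷ 100). Measure methemoglobin too, because free para-methoxyphenol can oxidize nearly all the hemoglobin in cells that still count as intact.
6. Divide ten billion by the intact fraction with additive to get the number of cells to bank. Divide that by the cells per aliquot and round up to get the tube count.
7. Allow 33 µmol of compound per tube, which gives 110 mM in 300 µL, and add a margin for pipetting losses. Order that amount, and schedule the banking in groups small enough for every tube to receive the pilot's room-temperature interval.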